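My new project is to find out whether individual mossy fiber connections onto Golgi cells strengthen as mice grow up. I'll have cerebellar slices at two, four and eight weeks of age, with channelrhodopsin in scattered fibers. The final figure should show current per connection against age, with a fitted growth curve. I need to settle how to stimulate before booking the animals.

I should measure every terminal on the plateau of its own recruitment curve, at every age. That means blocking inhibition and increasing the energy of 100 µs pulses, with 80–100 trials per step, until successful responses stop growing.

My instinct was to use barely enough light. But at this synapse in mouse slices, that yields successes very roughly 40% of plateau size, arriving at about 7 ms instead of 1–2 ms. I can't assume the shortfall is constant through development, and any change in it would distort my growth curve. One fixed energy won't do either, because sites differ about twentyfold in what they need.

Other groups' results are mixed, so I'll examine a few terminals per age. I'll shuffle light-off, near-threshold and plateau trials, 80–100 of each, with no 4-aminopyridine and an identical 10–15 ms window. If dim light adds small, late events, they're evoked. If it adds none, they're background, and I'll trim the window and redo the averages.

I'll fit the age trend to plateau successes and plot failures separately.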